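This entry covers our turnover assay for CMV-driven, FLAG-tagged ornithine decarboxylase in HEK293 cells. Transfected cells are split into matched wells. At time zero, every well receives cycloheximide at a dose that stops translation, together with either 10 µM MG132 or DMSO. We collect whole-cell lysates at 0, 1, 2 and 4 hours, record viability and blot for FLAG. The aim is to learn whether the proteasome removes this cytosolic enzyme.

A hasty reading of the last lane alone would confuse loading differences with stabilization, so compare whole decay curves.

In accumulation assays, long, high-dose MG132 can lower even a CMV-driven transcript and weaken the band by cutting synthesis. Here, cycloheximide has stopped translation in both arms. Transcript abundance cannot affect the bands, so the usual analysis applies without an mRNA correction.

1. Confirm that the cells stayed viable and that signals are in the linear range, because cell loss and saturation distort decay.
2. Normalize each band to total protein and then to time zero, so that both curves start together.
3. Fit the natural logarithm of the remaining fraction against time. The slope is −k, and the half-life is ln(2)/k.
4. Compare k between arms across independent transfections. A smaller value with MG132 means that existing protein is being removed more slowly.
5. Repeat with epoxomicin, because MG132 also inhibits other proteases. Slower loss with both drugs supports proteasomal degradation.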